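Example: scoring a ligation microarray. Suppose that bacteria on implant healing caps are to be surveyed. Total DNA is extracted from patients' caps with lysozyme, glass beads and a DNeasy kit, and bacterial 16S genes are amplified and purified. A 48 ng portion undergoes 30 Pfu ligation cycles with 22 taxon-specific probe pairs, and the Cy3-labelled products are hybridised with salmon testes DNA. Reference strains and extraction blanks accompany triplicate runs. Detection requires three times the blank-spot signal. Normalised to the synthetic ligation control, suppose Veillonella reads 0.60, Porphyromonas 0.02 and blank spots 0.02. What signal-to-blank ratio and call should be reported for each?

Each ratio is the normalised signal divided by the blank, and the detection threshold is 3 × 0.02 = 0.06. Caps also carry human DNA, which might seem able to mask a weak target. However, the 48 ng entering the ligation is purified bacterial 16S amplicon, so host DNA is a minor remnant. Ligation also requires two probes matched side by side, and the hybridisation already contains unrelated salmon DNA as a blocker. Human carryover therefore gives no reason to adjust either reading.

Report Veillonella as 0.60/0.02 = 30 times blank, detected, and Porphyromonas as 0.02/0.02 = 1 times blank, not detected.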